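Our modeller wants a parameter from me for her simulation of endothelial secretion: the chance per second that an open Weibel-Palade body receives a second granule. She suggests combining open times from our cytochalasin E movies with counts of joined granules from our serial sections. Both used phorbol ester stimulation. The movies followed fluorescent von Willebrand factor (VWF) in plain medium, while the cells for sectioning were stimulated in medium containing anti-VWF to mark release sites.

Her calculation assumes that staying open longer attracts more partners. Yet with cytochalasin alone, granules stay open for minutes and cumulative fusion does not rise. It jumps when anti-VWF is present too, probably because trapped cargo holds up clathrin-mediated retrieval. Dividing those counts by open time would build our labelling into her model. I will run drug and vehicle, each with and without antibody during stimulation, and gold-label external VWF after fixation. She gets the joined fractions from the antibody-free pair, with a warning against making fusion proportional to open time.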